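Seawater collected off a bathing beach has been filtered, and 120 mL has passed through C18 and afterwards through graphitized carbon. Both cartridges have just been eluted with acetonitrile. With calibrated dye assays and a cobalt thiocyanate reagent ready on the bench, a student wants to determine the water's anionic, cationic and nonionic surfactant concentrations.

Write the apparent cationic amount as fN, where N is the true amount and f falls toward zero as anionics increase. Carbon collects most recovered cationics, and C18 most anionics. Pooling therefore lowers f, and no later addition restores the lost signal. It also exposes the C18 nonionics to cationics, which inflate their reading. Hence dry and redissolve the eluates separately. Since separation is partial, measure all three classes in each. From the blank-corrected concentrations C and extract volumes V, calculate (C₁V₁ + C₂V₂)/120 mL per class. Test for remaining masking with cationic spikes.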